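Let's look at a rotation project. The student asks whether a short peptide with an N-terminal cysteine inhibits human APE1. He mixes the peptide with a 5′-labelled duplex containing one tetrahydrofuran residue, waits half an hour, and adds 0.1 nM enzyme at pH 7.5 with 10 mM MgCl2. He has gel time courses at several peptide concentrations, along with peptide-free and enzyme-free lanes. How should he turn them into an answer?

Tetrahydrofuran has no aldehyde to offer that cysteine. A natural abasic sugar can open and condense with such a peptide to make a thiazolidine, but this analogue cannot, so his DNA remains an ordinary APE1 substrate.

Why do I bother pointing that out? Had the adduct formed, 10 mM magnesium would have all but prevented its incision, and he could have mistaken altered DNA for inhibited enzyme. We would then be trying 0.1 mM magnesium at pH 6.8, allowing more time, and following the peptide with a 3′ label. Here there is no adduct to follow, and his buffer suits the substrate.

So he does the usual analysis. He divides product by total signal in each lane, subtracts the enzyme-free background, and takes the slope over the early, linear part of each time course. He divides each slope by the peptide-free slope and plots that against peptide concentration. If activity falls reproducibly across a wide enough range, he fits an IC50. If it stays flat, he reports no inhibition at the concentrations tested.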